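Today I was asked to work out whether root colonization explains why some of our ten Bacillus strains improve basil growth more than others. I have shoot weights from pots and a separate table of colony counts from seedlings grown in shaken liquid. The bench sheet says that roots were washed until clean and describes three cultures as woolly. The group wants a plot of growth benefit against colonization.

Before fitting anything, I need to trust the horizontal axis. "Washed until clean" worries me, because the woolly strains probably got the most washing. Such strains can form biofilms thicker than the root and lose most of that material in handling. I could end up claiming that they help basil despite colonizing poorly, when we simply poured their cells away. Neither sonication nor a correction factor can rescue those counts, so I need new measurements.

1. I'll colonize two batches of at least six comparable seedlings per strain for 48 hours, with a few more for pictures.
2. I'll fix the rinse at two unhurried dips in fresh medium, even if wool remains. Pictures taken in the wells and after the dips will tell me which strains shed.
3. I'll harvest one batch immediately.
4. I'll move each remaining seedling, intact, into fresh medium next to a sterile seedling, noting which is which and adding no bacteria. After 48 hours at about 90 rpm, I'll rinse and harvest the new root. This is the key addition, since easily detached material may be good at founding new biofilms.
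5. I'll vortex each root with glass sand in 1 mL of saline for five minutes, look for surviving clumps or chains under the microscope, and plate dilutions.
6. I'll compute density as colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm), then average the logs by strain and assay.

I'll plot shoot benefit against each measure separately. If they order the strains differently and the pictures show heavy shedding, I'll flag direct counts as lower bounds and lean on the transfer results.

Transfer blends donor load, dispersal, attachment and growth, and has rinsing losses of its own. Its support comes from a single Bacillus lineage, and neither measure is an established predictor of plant growth. I'll present any relationship as exploratory and check it in new pots.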